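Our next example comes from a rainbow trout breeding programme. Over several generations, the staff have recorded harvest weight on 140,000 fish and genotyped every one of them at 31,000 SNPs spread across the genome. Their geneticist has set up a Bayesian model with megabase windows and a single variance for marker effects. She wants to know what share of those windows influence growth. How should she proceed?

She should estimate the share directly, using all her markers and that single variance. With a uniform prior, each iteration draws it from Beta(1 + w, 1 + W − w), where w of the W windows are included.

You may remember that this estimate can climb toward one when SNPs vastly outnumber records. In that case, we estimate it on a thinned panel and fix it for the dense run. But she has more than four fish per marker, so thinning is unnecessary. She checks convergence as usual and reports the posterior mean and credible interval.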